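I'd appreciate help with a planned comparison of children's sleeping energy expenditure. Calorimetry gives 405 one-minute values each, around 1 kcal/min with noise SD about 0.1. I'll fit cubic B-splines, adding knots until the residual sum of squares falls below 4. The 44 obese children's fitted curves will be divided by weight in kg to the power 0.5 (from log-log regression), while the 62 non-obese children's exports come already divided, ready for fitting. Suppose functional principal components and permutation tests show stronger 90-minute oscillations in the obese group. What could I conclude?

My first thought is whether dividing before or after smoothing matters. With fixed knots it doesn't, because spline fitting is linear and dividing by a constant gives the same curve either way. Here, though, the knots are chosen by an absolute residual threshold, so I need to check what that threshold means on each scale.

For the obese children, noise alone contributes about 405 × 0.1², or 4.05, to the residual sum of squares. A threshold of 4 therefore keeps adding knots until almost all the real structure is captured, including any 90-minute rhythm and perhaps a little noise.

For a non-obese child, I'll take a rough weight of 36 kg. The values have already been divided by 6, so squared residuals are 36 times smaller and noise contributes only about 0.11. The same threshold now amounts to allowing a residual sum of 144 in the original units. Would a real oscillation force extra knots? An amplitude of 0.1 kcal/min, left completely unfitted, adds only about 0.06 on the divided scale. It would need to be roughly 0.8 kcal/min to breach the threshold, which is implausible during sleep. These children's fits will probably stop at the starting spline, and a near-cubic curve cannot follow four and a half cycles.

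I would thus expect stronger oscillations in the obese group even if the physiology were identical. Principal components would pick up that difference, and permutation tests would find it significant, because the smoothing is tied to the group labels.

So I couldn't conclude anything about obesity and sleep rhythms from this result. I would multiply the non-obese exports back by the square root of each child's weight, fit everyone identically, and then divide, or use one common basis with knots roughly every 15 to 20 minutes. Only a difference surviving that refit would merit a biological interpretation.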